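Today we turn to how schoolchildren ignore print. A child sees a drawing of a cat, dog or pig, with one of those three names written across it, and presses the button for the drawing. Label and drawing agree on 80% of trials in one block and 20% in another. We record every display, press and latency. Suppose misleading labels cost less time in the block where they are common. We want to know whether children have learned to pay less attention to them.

You might adjust for the preceding trial and credit whatever survives to attention or gradual learning. But consider the label PIG. It brings back the button pressed the last time PIG appeared, even five displays ago, and the child is quicker if that button is right again.

With k drawings and agreement proportion p, this happens with probability p on agreeing trials and (1 − p)/(k − 1) on conflicting ones. The gap is 0.7 in our mostly agreeing block and −0.2 in the other. Retrieval alone therefore yields a block difference of 0.9 times the matching benefit, which could be everything we see.

So, before cleaning, trace each label to its last appearance in that child's block. Score +0.5 if the button pressed then is correct now, and −0.5 otherwise. Discard first appearances and trials with current, preceding or traced errors. Fit a multilevel congruency-by-block model of latency with and without the score. If the interaction disappears, one remembered episode is explanation enough. Laboratories disagree on how generally this holds, so run the comparison yourselves.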